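An RNA chemist would assume that a probe's capture tag just rides along. Apparently it needn't. Probes that crosslink to a drug's RNA targets pick up more bystanders when the tag is preinstalled, probably because it or its linker is slightly sticky.

I also read about the A2A adenosine receptor. A large purification tag on its inner tail leaves antagonist binding normal, yet much more agonist is needed for signalling, probably because the tag obstructs the G protein. Both labels change the answer while the reagent seems to work.

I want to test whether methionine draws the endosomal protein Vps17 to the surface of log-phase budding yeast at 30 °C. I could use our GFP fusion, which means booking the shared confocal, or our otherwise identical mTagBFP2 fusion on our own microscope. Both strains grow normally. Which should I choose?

Either way I'd be trusting a tagged substitute, and tags can add or remove interactions unnoticed. Normal growth is my equivalent of normal antagonist binding, and surface signal could be my bystander RNA. Many yeast mTagBFP2 fusions show sporadic plasma membrane rings, a problem not seen with green or red tags. The cause is unknown, so I can't call it stickiness, but it could fake a methionine response.

I'll book the confocal for GFP and image treated and untreated cells on at least three days, scoring each separately. I'll bring the blue strain along, since agreement would strengthen the case. Rings found only in blue go down as a probable artifact.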